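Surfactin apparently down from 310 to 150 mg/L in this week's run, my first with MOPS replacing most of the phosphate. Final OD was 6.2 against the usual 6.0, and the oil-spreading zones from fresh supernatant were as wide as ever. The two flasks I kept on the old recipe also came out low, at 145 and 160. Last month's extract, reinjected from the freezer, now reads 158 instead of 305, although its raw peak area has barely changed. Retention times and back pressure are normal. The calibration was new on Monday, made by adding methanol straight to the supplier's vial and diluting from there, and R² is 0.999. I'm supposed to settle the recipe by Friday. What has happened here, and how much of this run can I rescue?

Monday's calibration is almost certainly off by a factor of about two, and the whole run should be recoverable. The old extract gives the same area but half the concentration, so the curve has changed. Probably the vial held more than its nominal mass, or there was a volume or dilution error. Neither would spoil R².

1. Compare the old and new slopes, and check the entered concentrations, dilution factors and which surfactin peaks were summed.
2. For provisional figures, reprocess with the old curve or multiply by 305/158, about 1.93, if the intercepts are small. That puts MOPS at about 290 mg/L and your controls at 280 and 309.
3. Make a fresh stock from an accurately weighed standard, ideally 5 to 10 mg in a volumetric flask, correcting for purity. Borrow an independently prepared stock if you have too little.
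4. Run the new curve alongside Monday's standards, the old extract and this week's samples, and report those values.

For Friday, MOPS looks equivalent to the old recipe, and that comparison holds even if a new standard arrives late. Adopt it if you want the lower phosphate or it holds pH better, and treat the next batch as confirmation. Keep aliquots of the old extract to check every future calibration.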